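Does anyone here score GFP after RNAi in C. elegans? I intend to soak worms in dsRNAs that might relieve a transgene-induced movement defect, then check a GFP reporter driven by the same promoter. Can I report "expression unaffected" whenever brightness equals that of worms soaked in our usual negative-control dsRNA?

Matching the negative control is the customary test, but it misses any reduction the control shares. Control dsRNA can dim a reporter in cultured fly cells. That finding may not extend to worms, so compare yours with untreated animals, buffer-soaked animals and a second unrelated dsRNA at equal concentration. If all agree, make your claim. If both dsRNAs dim GFP, keep dose matching and try less. If just yours does, take the practised, though unproven, remedy: substitute the second dsRNA and recheck your keepers for fluorescence and movement.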